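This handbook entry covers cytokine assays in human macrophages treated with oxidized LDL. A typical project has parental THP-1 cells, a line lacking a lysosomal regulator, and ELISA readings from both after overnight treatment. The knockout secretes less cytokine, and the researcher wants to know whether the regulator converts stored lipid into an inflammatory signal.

1. Measure uptake first, because undelivered cargo can mimic protection. Fed TFEB/TFE3 double-knockout fibroblasts can accumulate less dextran and no detectable extra liposomal cholesterol. Evidence across labs is mixed, so check your macrophages.
2. Vary dose and time with labeled LDL, going higher in knockouts. Include early samples to limit retention effects.
3. Wash, then calculate load as treated minus vehicle content, each per milligram of protein. Image the label to confirm lysosomal delivery, and pulse with dextran to assess pinocytosis.
4. Above all, choose concentrations giving equal loads. Hold duration constant, since it affects secretion, and check vehicle toxicity. Keep an equal-dose arm to show the gene's total effect.
5. Remeasure load and fit response = genotype + load + genotype × load where loads overlap. Coinciding curves suggest delivery explains the difference, while distinct curves support a later role.
6. Report nonoverlapping loads as unresolved, and try another delivery route.
7. Confirm pathway activation in parental cells, because rescue may only restore uptake.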